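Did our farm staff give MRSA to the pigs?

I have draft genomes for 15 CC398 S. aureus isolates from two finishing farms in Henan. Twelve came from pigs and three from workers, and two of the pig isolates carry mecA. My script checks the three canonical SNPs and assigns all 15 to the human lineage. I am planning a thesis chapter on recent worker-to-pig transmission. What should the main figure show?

Show a recombination-masked core-genome tree that includes Chinese animal CC398, and choose the chapter's claim after seeing it. A long-established animal clade in China, pig MRSA included, carries the "human" alleles. Your script has only ruled out the classic livestock lineage.

Include methicillin-susceptible animal genomes, or you will omit most of that clade. Add regional patient and worker genomes and international references. Beside the tips, plot host, SCCmec, resistance genes, scn, chp and sak.

Call an isolate regional livestock if it belongs to a supported cluster of Chinese animal strains and its immune evasion cluster is missing or incomplete. Look for tet(L) as corroboration, often with erm(B) and aac(6')-aph(2''), instead of the classic lineage's tet(M). Reserve "human-associated" for members of human clusters, which generally retain immune evasion genes, and leave ambiguous placements unresolved.

I would provisionally expect the regional clade on your farms, though few farm CC398 MRSA have been sampled. If the workers' isolates fall there too, they also have livestock ancestry, which alone cannot establish who colonised whom.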